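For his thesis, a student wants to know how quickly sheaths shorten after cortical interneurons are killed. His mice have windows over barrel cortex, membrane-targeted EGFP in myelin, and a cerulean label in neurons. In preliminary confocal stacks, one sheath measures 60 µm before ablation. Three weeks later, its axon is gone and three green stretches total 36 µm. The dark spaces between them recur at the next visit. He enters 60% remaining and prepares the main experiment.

Measure these sheaths with two-photon excitation at every time point, using 950 nm to avoid exciting cerulean.

**1. Why might 60% be too low, even though the spaces recur?**

Axon loss can leave thin, weakly fluorescent membrane between brighter stretches. A confocal microscope that misses it once can miss it at every visit. His total would then be short by exactly the length overlooked.

**2. How does he obtain a better value?**

He first optimizes power, averaging, and threshold on axonless sheaths until dim bridges are distinguishable from background. He then traces projections of about eight slices, checking dark spaces in individual slices with increased contrast. Bridges count toward length. He subtracts only end shortening and, by convention, signal-free gaps longer than about 1.5 µm, then computes 100 × current length / baseline length.

**3. Can he simply correct the old number?**

No established correction exists, because the evidence is qualitative and even two-photon imaging may overlook membrane. He should call 60% a likely minimum. Imaging affected and healthy sheaths with both modes in one session would estimate his instrument's bias.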